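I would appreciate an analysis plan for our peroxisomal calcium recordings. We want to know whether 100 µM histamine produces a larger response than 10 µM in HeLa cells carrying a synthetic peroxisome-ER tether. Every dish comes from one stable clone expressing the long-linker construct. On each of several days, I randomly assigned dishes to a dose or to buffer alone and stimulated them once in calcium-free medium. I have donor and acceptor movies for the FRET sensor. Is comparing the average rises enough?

These traces arise when histamine triggers calcium release from the ER and some of that calcium reaches the sensor inside peroxisomes. The signal therefore reflects both the stimulus and the arrangement of the organelles.

That arrangement complicates comparisons between different linkers. Equally expressed tethers can reach peroxisomes with different efficiency and leave them in different parts of the cell. Native contacts can also make unequal constructs look alike, which is why such comparisons need ACBD5-depleted cells alongside intact ones.

All your dishes, however, come from one clone with one construct, and you assigned doses at random. Targeting, starting position and native contacts have no reason to differ between groups. Comparing average rises is appropriate, and you need no depletion arm.

1. Subtract background from both channels, apply your usual channel corrections, and calculate the acceptor-to-donor ratio for each cell over time.
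2. Exclude saturated or out-of-focus cells by the same rules in every group, with the doses hidden.
3. Define baseline as the mean ratio over a fixed period just before addition. Find the peak within a fixed window afterward, and subtract baseline to get the rise.
4. Examine the buffer-only dishes for drift or disturbances caused by pipetting.
5. Average cells within dishes, then dishes within each dose and day. Each independent day supplies one pair of values.
6. Subtract the 10 µM rise from the 100 µM rise for each day. Report the mean difference with its 95% confidence interval and a paired t test.
7. Show baselines and peaks beside the rises, and check that the peaks are below the sensor's ceiling.

If the interval lies above zero, you can conclude that the higher dose gives a larger peroxisomal response in this clone. A wide interval spanning zero leaves the question open.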